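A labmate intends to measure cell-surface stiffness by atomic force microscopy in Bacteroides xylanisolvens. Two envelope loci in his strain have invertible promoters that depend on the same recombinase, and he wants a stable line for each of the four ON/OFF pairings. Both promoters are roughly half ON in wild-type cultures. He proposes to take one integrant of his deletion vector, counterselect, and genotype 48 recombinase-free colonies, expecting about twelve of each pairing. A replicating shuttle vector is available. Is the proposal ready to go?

The proposal needs several independent constructions in place of one large plate. Promoters stop flipping once their recombinase is gone, and 48 relatives need not be 48 separate samples. In Bacteroides fragilis YCH46, deleting the recombinase BF2766 can give a single pairing, even though one of its two promoters is nearly balanced. Whether B. xylanisolvens does this is unsettled, but if it does, he could genotype the same state 48 times.

He should start from several separate matings and test a few deletion mutants from each by orientation-specific PCR. If all four pairings appear, he keeps them. If each lineage is uniform but they differ, more lineages are a reasonable way to get the common pairings.

If all match, or a rare pairing is absent, he should try temporarily returning the recombinase. That produces all four in YCH46, with no demonstrated advantage over other methods.

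1. Put the gene on the replicating, nonintegrating vector, transfer it into one confirmed mutant, and grow with antibiotic.
2. Look for both orientations of each promoter by PCR. If one is absent, try further passages first.
3. Passage several separate cultures without antibiotic, plate them, and find the sensitive colonies.
4. Type about 30. For a missing pairing, measure its two orientations in those cultures by quantitative PCR and multiply their frequencies for a rough estimate, p. A 95% chance of finding it takes ln(0.05)/ln(1 − p) independent clones, or about 30 when p is 10%.
5. Restreak, verify that both plasmid and recombinase gene are absent, and confirm that the orientations survive passage.

If the plasmid persists or a pairing never turns up, allelic exchange is the next thing to try. He should measure transcripts from both loci in all four finished lines, then book the microscope.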